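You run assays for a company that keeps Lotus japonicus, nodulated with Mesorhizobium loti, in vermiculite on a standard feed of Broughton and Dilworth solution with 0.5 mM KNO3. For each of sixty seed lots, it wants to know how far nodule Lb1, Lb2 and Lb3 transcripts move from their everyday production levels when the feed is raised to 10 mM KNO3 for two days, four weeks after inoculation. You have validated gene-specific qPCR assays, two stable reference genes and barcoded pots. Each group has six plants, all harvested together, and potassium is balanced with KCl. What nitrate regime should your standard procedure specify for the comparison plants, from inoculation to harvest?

The conventional nitrate-response experiment in legumes compares treated plants with nodulated plants given no mineral nitrogen. That works when the question is what nitrate does relative to its absence, and when both groups were raised without it. Neither condition holds here. The company wants the departure from everyday production levels, and its everyday plants receive 0.5 mM KNO3.

A nitrate-free comparison would therefore measure the wrong difference. Plants denied nitrate from inoculation may establish more slowly before fixation begins, and their nodules could differ in development and leghemoglobin expression at four weeks. Withdrawing nitrate only for the last two days would impose a second treatment. Either effect might be small, but stable reference genes cannot correct a shifted biological baseline.

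The possible objection to the production feed is that it already represses the transcripts. At 0.5 mM, nitrate is generally compatible with good Lotus nodulation, and any modest effect it does have belongs in the baseline the company requested. Depletion between feeds in vermiculite is likewise part of normal production, provided the usual schedule is followed.

Balancing potassium requires an extra 9.5 mM KCl in the comparison feed. The chloride is a small departure from routine, but two days at that concentration is unlikely to rival the response to a twentyfold nitrate increase. Harvesting together takes care of age and time of day, while the validated assays deal with the similarity among the three genes. None of these points warrants another group across sixty lots.

Specify Broughton and Dilworth solution with 0.5 mM KNO3 for each lot's comparison plants continuously from inoculation to harvest, with the balancing 9.5 mM KCl added only during the final two days. Treated plants receive the same standard feed until their switch to 10 mM KNO3. I am confident this is the correct baseline.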